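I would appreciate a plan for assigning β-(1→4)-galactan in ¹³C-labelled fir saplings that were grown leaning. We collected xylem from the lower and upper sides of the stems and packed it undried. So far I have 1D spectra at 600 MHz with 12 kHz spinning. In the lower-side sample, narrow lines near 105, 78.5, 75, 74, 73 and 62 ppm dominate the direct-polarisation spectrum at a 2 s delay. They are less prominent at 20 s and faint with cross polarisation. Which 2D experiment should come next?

Most people would start with direct-polarisation INADEQUATE and fast recycling, and for your sample they would be right.

That choice fails when galactan is immobile and disordered, as in severe pine compression wood. Its lines then stay broad and merge with cellulose, so one needs short-mixing spin diffusion under cross polarisation, followed by subtraction of opposite-wood slices. A leaning conifer raises that possibility, but your spectra settle it. Narrow lines at galactan positions, favoured at 2 s and faint with cross polarisation, come from mobile chains. You can proceed as usual.

1. Keep the lower-side rotor sealed, and use the same temperature and spinning rate as before so that the mobility is preserved.
2. Record a refocused INADEQUATE with direct polarisation and a 2 s recycle delay. The short delay favours quickly relaxing, mobile carbons over rigid cellulose. Optimise the echo delays on the narrow signals, starting from a few milliseconds.
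3. Process with only light line broadening, because you need to separate the closely spaced signals between 72 and 76 ppm.
4. Locate C1 near 105 ppm and find its C2 partner. Two bonded carbons share a double-quantum coordinate equal to the sum of their shifts.
5. Continue from C2 to C3, then to C4 near 78.5 ppm, C5 and finally C6 near 62 ppm. Accept the backbone assignment when all five links join up.
6. Look for a second, weaker pathway through C4 near 69.5 ppm, which would belong to terminal galactose. It may be hard to see if the chains are long.
7. Repeat the 2 s 1D spectrum to check that the sample has not dried during the run, and confirm the galactan by sugar analysis or immunolabelling on spare material.

You can run the upper side in the same way for a biological comparison, but the assignment does not depend on it.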